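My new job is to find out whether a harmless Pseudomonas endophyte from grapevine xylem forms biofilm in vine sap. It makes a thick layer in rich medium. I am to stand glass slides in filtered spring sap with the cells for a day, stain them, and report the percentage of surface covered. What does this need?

A nearly clean slide wouldn't prove much, because the glass itself could be the limit. One Ralstonia strain makes only microcolonies on bare glass in tomato sap, yet covers about six times the area when the glass carries carboxymethyl cellulose–dopamine. That isn't established for Pseudomonas or vine sap, so I must test it here.

I'll begin with sap against rich medium on plain slides, tracking growth as well. Abundant biofilm in sap would spare me the week of preparing conjugate.

If it's scant, I'll dissolve the conjugate to 20 mg/mL in water, add 20 µL of 1 M NaOH per mL, and coat slides overnight at 37°C. After three rinses, a lower water contact angle will confirm the layer. Then I'll run coated and plain slides in the same sap, each with and without cells, and score at least ten stained fields per condition. Subtracting the cell-free values keeps me from counting dyed coating as bacteria.

If the corrected coverage is higher, I'll switch to coated slides. If not, I'll explore nutrients, time and flow before writing down a negative.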